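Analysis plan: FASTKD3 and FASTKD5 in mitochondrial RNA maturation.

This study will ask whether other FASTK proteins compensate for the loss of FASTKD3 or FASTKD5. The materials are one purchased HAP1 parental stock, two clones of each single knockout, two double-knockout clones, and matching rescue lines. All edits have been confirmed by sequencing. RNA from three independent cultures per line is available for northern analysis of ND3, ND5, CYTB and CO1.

Interpretation will wait until parental expression is established. HAP1 can lack FASTKD2, which would leave our single knockouts missing two members, undetected by replicate clones or rescue. Reports conflict, so our stock will be tested directly.

All six members will be assayed by RT-PCR and by immunoblot of lysate and enriched mitochondria, with a mitochondrial loading control and expressing lines, including 143B for FASTKD2.

An unexpressed target will be studied in another line, since its deletion removes nothing. An unexpressed paralog will be reported and excluded from compensation claims until it has been restored in both parent and knockout. A reduced knockout-versus-parent difference after restoration will count as support for compensation.

The family, MRPP1 and ELAC2 will then be blotted in edited and rescued lines. Shifts in either direction will flag possible indirect effects and should reverse on rescue.

Precursor and mature RNA will be compared across single and double knockouts separately for each transcript, because relatives may cooperate or oppose one another. Claims of functional loss will require reduced mitochondrial translation.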